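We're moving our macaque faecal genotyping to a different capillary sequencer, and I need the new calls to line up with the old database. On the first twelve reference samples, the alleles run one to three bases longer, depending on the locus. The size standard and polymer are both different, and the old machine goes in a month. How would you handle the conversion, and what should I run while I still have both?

I'd build a lookup table for each locus by running the same PCR products on both machines, then convert the new calls to your existing allele names. Shifts of one to three bases are normal with a different polymer and size standard. They depend on the locus and dye, and can vary with allele length, so a single correction won't work.

Expand your twelve to about 30 to 50 animals, chosen from the database to cover as many alleles as possible, especially the shortest, longest and any off-ladder ones. Use blood or tissue DNA if you have it, and otherwise your best faecal extracts. Amplify each in duplicate or triplicate, split the products between machines, and spread them over at least three runs. Keep the primers, dyes and polymerase unchanged, and check that the old machine still reproduces the database calls.

For each locus, plot the difference against allele size using unrounded values. If it's flat, use a constant offset, and if it slopes or steps, map alleles individually. Set new bins about half a base either side of each mean, aiming for repeat runs within about 0.2 bases. An erratic one-base difference usually means inconsistent calling of the plus-A peak, so compare the traces.

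By week three, test the table blind on another 20 to 30 ordinary faecal samples, including poor ones. Consensus genotypes should match apart from explainable dropout. Reset your peak height and homozygote thresholds too, as signal scales differ between instruments. Use the last week for discrepancies and rare alleles. If a locus still won't convert, retype it on the new machine or leave it out of matching across the changeover.

Before the old machine goes, export its raw files, bins and analysis settings. Freeze aliquots of the reference DNA, run two or three on every future plate, and record the instrument and raw size beside each converted call.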